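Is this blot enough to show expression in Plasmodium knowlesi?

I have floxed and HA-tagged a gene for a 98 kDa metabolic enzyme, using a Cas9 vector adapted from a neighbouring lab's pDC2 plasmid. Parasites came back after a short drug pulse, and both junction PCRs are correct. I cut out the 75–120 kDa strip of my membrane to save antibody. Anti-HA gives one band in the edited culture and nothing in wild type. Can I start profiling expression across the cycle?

An anti-HA blot displays every sufficiently abundant protein carrying HA, including any supplied by the editing vector. Many pDC2-type plasmids encode 3xHA-Cas9, which can stay expressed after brief selection. In P. falciparum it runs near 168 kDa and can give a second band near 95 kDa. Wild type never received Cas9, so either band would look specific. Junction PCR establishes the edit but cannot tell you which protein you are seeing.

1. Look up the tag on your Cas9. If it is untagged or carries a different epitope, this concern disappears. Choose one of those arrangements for future lines.
2. If it carries HA, obtain a line expressing the same Cas9 and no other HA protein, perhaps one edited at another locus. This is the most important addition. It must show the 168 kDa band, because a line that has lost Cas9 cannot reveal fragments.
3. Load that control beside wild type and your edited line, all at the same stage. Include DMSO-treated and rapamycin-treated samples of your line, and confirm excision by PCR.
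4. Run the gel far enough to resolve a few kilodaltons, and probe the entire membrane. Your strip left out full-length Cas9. Finding it in your line would be a warning, although your enzyme could be present too.
5. Accept a band as the enzyme if both controls lack it and excision removes it. A band shared with the Cas9 control and unaffected by rapamycin is probably from Cas9, so leave it out of measurements.
6. If doubt remains, probe with anti-Cas9 and test for retained plasmid by PCR. The antibody may miss a fragment. For overlapping bands, use an enzyme-specific antibody, another tag or a verified Cas9-free clone.

The evidence is thin: the fragment's identity is inferred, and how often Cas9 persists is unknown. Check your own P. knowlesi line this way before profiling it.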